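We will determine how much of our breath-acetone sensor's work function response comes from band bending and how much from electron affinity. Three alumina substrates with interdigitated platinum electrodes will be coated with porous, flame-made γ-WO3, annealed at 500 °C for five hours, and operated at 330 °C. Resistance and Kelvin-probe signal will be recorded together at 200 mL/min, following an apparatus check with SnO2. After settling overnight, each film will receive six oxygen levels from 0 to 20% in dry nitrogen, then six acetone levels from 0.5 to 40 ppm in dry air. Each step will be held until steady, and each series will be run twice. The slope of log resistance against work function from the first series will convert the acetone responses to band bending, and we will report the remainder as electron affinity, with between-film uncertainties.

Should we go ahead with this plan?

The weak point is the conversion taken from the oxygen series. Its slope measures band bending only if oxygen leaves both the electron affinity and the bulk Fermi level position unchanged, and nothing in the plan establishes that for WO3.

Much else is sound. Annealing well above the operating temperature should limit structural drift, simultaneous recording keeps the two signals comparable, and dry gases minimize background hydroxyl dipoles. Water formed by acetone oxidation may contribute a dipole, but that belongs to the response you want. The SnO2 check, however, only shows that the apparatus works.

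WO3 gives up lattice oxygen fairly readily. At 330 °C in nitrogen, losing surface oxygen could change the surface dipole, while vacancies spreading into such small grains could change their doping. The oxygen slope would then already contain part of what you hope to isolate. If acetone also acts by removing lattice oxygen, a real affinity change could be absorbed into the calibration and leave a remainder near zero. All three films would share that bias, so their agreement would not expose it. I consider this a substantial risk, though I cannot predict its size.

There is a physical yardstick available. For conduction over depleted grain boundaries at this temperature, a tenfold resistance change corresponds to about 120 meV of band bending, rising to roughly 240 meV for accumulation layers. Agreement would not prove constant affinity, but clear disagreement would undermine the conversion.

Run the oxygen series up and down on one film before committing the rest, and require a reversible, straight relation with a slope in that range. If it passes, proceed, stating that the split is conditional on constant affinity under oxygen. If it fails, drop the oxygen calibration and report the measured acetone responses with only model-dependent bounds on the two contributions.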